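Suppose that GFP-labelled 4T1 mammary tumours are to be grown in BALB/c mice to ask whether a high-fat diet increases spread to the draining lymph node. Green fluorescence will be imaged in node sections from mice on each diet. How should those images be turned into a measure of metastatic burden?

Fluorescence sums reporter in tumour cells and reporter acquired by host cells. With tdTomato-labelled EO771 tumours in female C57BL/6 mice, follicular dendritic cells accumulate reporter regardless of spread and, lacking CD45, can pass as tumour. Your model could behave likewise, blurring dietary differences. So stain nodes from size-matched tumours with CD21/35, IgD and DAPI beside unlabelled-tumour controls, confirming visible networks and preserved tumour fluorescence. Exclude network signal above control, and macrophage signal. Although its advantage over summed fluorescence is untested, take the count of intact, nucleated, GFP-filled, CD21/35-negative cells as burden.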